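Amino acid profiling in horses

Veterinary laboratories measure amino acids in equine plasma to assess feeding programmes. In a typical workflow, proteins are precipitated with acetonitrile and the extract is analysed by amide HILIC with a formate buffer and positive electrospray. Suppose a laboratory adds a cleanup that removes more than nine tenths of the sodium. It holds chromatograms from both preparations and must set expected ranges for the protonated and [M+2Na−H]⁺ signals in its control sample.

Ranges should not be scaled down in proportion to sodium. To a first approximation,

adduct area ∝ recovery × ionization efficiency × adduct fraction.

Sodium acts on the last two terms in opposite directions. Where suppression restricts the signal more than sodium availability does, cleanup increases the adduct area.

Begin by marking the sodium band with its formate cluster at m/z 226.95. Provisionally assign higher [M+2Na−H]⁺ areas to polar amino acids that follow the band. Assign lower areas only to the first, least polar compounds, including tryptophan and phenylalanine. Intermediate compounds such as valine may be unaffected.

This pattern has limited support and its mechanism is not established, so numerical ranges must come from absolute areas measured in the laboratory's own equine control, ion by ion. Suppression is assessed by infusing labelled analytes after the column and plotting 100 × (extract signal / solvent blank signal) − 100 against time for both preparations. Values that move upward toward zero indicate recovery. Arginine needs separate attention because cation exchangers can partly retain it.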